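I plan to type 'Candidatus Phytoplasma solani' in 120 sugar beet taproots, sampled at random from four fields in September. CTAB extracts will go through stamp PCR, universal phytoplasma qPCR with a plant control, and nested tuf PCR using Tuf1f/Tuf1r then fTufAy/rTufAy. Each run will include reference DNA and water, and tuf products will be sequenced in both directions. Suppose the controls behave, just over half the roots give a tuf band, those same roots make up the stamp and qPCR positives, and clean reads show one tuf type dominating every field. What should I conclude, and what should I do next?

Nested PCR makes carryover my first suspicion, because one stray amplicon could produce the same sequence in every field. But it should also land in water controls and uninfected extracts. Here nearly half the roots stay negative, and the tuf positives match those from two assays on other targets. Stray tuf product can't reasonably explain that. Transfer of tissue or DNA during extraction could fool all three assays, but would have to be extensive to create this pattern, and should show as a group of very late qPCR positives beside strong ones.

Could I be losing part of the population along the way? Beet extracts can inhibit PCR, but the plant control argues against that. A divergent phytoplasma missed by the tuf or stamp primers should appear as a root positive only by universal qPCR, and I have none. Very low titres could escape everything, so my figure is detectable infection. Arsenophonus would go unseen, which matters for explaining symptoms but doesn't undermine the typing.

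Amplification of plant or unrelated bacterial DNA is ruled out if the reads match 'Ca. P. solani' tuf. A minor strain within a root could disappear during two rounds of PCR and leave a clean trace, so I can't exclude mixed infections, though they would be unlikely to overturn the dominant type. Since tuf is conserved, one type may also contain several strains, and it can't establish a common source or vector.

I can conclude with good confidence that just over half the sampled roots carried detectable 'Ca. P. solani', with one tuf type predominating in these four fields in September. Nothing here calls for repeat extractions or extra controls. I'll go ahead as planned, assign the type against reference sequences, deposit representative sequences, and report prevalence with confidence intervals and type counts for each field.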